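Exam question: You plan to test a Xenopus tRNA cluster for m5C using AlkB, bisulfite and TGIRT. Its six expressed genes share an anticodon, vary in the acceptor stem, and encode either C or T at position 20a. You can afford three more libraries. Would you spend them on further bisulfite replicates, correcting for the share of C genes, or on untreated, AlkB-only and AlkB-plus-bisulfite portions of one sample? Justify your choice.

Model answer: The measurement combines molecules that start with different bases at the site of interest. In such a pool, systematic misreading of one kind can resemble a real signal from another. Repetition improves precision but cannot reveal the source.

In zebrafish tRNA, a modified D-loop uridine, probably acp3U, persists through AlkB treatment and is often read as C after TGIRT. Whether this frog cluster behaves similarly is unknown, but its position and mixed bases justify suspicion. If it does, the T genes will add false retention, and correcting for their supposed dilution will raise the estimate further.

I would therefore choose the three treatments. I would identify members by acceptor-stem differences that remain readable after conversion, ignoring 20a. If the artefact is present, T members should show C without bisulfite, both before and after AlkB. Their share multiplied by their AlkB-only miscall rate estimates the false retention. I would call m5C only if retention clearly exceeded this or persisted in the assigned C members, and use the simple dilution correction only if miscalls were negligible.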